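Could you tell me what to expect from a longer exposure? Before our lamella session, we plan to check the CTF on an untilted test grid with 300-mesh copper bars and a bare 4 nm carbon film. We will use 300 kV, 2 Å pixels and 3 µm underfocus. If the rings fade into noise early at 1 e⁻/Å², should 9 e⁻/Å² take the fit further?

You are hoping that more counts will reveal finer detail, which fails when a sample blurs that detail by superposing mismatched signals. On lamellae, this dose increase lifts the confidence score while fitted resolution stays put and tracks thickness, probably because different depths lie at different defocus.

That explanation needs appreciable depth, however, and your film has almost none. A defocus spread of 4 nm is negligible at every frequency your pixels can record. The outer rings should be present beneath the shot noise, so expect a higher score and a longer fit, up to the limits of the optics and detector. Go ahead with 9 e⁻/Å².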